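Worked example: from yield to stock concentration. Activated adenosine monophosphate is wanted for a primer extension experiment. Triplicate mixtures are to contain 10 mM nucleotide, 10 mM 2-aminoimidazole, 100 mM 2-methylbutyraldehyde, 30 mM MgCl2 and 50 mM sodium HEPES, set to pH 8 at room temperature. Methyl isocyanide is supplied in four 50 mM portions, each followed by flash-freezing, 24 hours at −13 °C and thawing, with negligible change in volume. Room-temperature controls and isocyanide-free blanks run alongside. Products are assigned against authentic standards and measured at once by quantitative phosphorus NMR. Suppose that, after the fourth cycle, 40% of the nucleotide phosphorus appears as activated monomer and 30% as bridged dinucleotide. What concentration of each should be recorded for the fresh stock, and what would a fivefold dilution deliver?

The direct reading starts from the phosphorus balance. Each adenosine monophosphate carries one phosphorus atom, and the volume is effectively unchanged, so the mixture contains 10 mM nucleotide phosphorus. The activated monomer has one phosphorus per molecule, so 40% corresponds to 4.0 mM. The bridged dinucleotide accounts for 3.0 mM phosphorus but has two atoms per molecule, so its concentration is 1.5 mM. The remaining 3.0 mM phosphorus belongs to unactivated nucleotide and any other products.

As a check, the monomer and the dinucleotide each contain one 2-aminoimidazole unit. Together they use 5.5 mM of the 10 mM supplied, so the amounts are chemically possible.

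Could freezing undo this reading? A buffer set to pH 8 at room temperature need not stay there in the cold liquid between ice crystals. The pKa of HEPES rises on cooling, plausibly moving the pH up by a few tenths of a unit, and the solutes also become much more concentrated. Either change could affect how much product forms. That would matter if the aim were to explain why frozen samples differ from the room-temperature controls.

Here the aim is to state what is in the tube. The products are identified against standards and quantified after the final thaw, so any effect of pH on the reaction is already included in the 40% and 30%. It cannot change the number of phosphorus atoms in either molecule, and the direct reading holds.

Record the fresh stock as **4.0 mM activated monomer and 1.5 mM bridged dinucleotide**. A fivefold dilution, made promptly, delivers **0.80 mM activated monomer and 0.30 mM bridged dinucleotide** at the start of primer extension.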